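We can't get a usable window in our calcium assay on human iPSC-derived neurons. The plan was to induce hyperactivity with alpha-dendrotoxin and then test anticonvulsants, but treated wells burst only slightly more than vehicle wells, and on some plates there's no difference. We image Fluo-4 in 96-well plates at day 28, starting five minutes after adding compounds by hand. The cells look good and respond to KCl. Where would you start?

I'd start by checking whether your neurons have enough Kv1 at day 28. Many iPSC cultures still have little dendrotoxin-sensitive current and weak synaptic connections then, and a KCl response only shows that depolarization lets calcium in.

Run one plate with about six wells each of vehicle, newly reconstituted alpha-dendrotoxin at 10, 100 and 300 nM, 100 µM 4-AP, and magnesium-free buffer. Include 1 µM TTX and 10 µM NBQX plus 50 µM AP5 to confirm that bursts depend on spikes and synapses. Dilute the toxin in low-binding plastic with 0.1% BSA, matched in the vehicle, since adsorption can take much of the dose. If your current stock is more than about four weeks old, run it alongside the new, as even frozen aliquots may lose potency.

If 4-AP and magnesium removal work but fresh dendrotoxin doesn't, suspect low target expression, and confirm by patching a few cells or staining for Kv1.1 and Kv1.2. If nothing increases bursting from a quiet baseline, the network is probably immature. For either, compare days 42 and 56, ideally with astrocytes and a medium such as BrainPhys. If vehicle wells already burst vigorously, you may have a ceiling, so try about 3 mM potassium and 1 to 2 mM magnesium.

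Handling could also be hiding a modest effect, because pipetting stimulates the cells and five minutes may be too soon for them to settle. Rest the plate for 20 to 30 minutes after washing out the dye, record a five-minute baseline, then gently add a tenth volume of warm compound. Read at 15 and 30 minutes at 37°C, staggering additions to match imaging order. Compare burst rate and synchrony with each well's own baseline, scatter treatments across the plate, and keep the time since feeding constant.

If you just need hyperactivity for testing anticonvulsants, use 4-AP if it gives the better window, and check that about 30 µM carbamazepine or 10 µM retigabine reverses it across separate differentiations. Waiting for older cultures is mainly worthwhile if Kv1 loss is the mechanism you want to model.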